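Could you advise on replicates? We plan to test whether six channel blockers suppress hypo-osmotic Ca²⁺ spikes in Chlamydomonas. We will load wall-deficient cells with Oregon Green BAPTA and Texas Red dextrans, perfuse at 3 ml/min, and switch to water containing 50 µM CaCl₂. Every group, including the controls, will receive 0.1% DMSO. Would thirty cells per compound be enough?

Solvent effects are the usual concern, but your matched DMSO keeps them from being mistaken for drug effects. What your sample size really rests on is the assumption that a structurally altered cell keeps the response you want to block. Losing a structure can change what a cell senses, and when controls don't respond, no amount of replication reveals inhibition.

That is the likely outcome with your strain. Wall-deficient Chlamydomonas can be more responsive than walled cells to salt, yet on the limited evidence available they give no spikes on hypo-osmotic shock. The wall may help to sense it, but that is unproven. With flat controls, a perfect blocker would look just like an inactive one.

Change to a walled wild type and run a solvent-only pilot before fixing the numbers. Keep your near-water stimulus, record at 3-5 frames per second, and score green/red ratios above 1.03 times baseline for at least two consecutive frames, since spikes average only about 6%. Expect roughly half to two-thirds of cells to respond, and include 10 µM ruthenium red, which should nearly abolish the spikes. Then calculate your group size from the pilot's responding fraction and the smallest inhibition you care about.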